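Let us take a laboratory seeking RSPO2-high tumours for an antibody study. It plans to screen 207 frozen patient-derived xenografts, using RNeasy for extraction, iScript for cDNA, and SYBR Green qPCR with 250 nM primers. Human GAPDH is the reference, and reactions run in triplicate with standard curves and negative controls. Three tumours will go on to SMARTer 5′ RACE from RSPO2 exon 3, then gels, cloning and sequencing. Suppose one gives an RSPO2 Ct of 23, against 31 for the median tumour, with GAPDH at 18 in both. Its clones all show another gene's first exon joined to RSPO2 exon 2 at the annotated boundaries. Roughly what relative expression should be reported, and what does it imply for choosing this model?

With GAPDH equal, we have a difference of eight cycles, or 2^8 if our standard curves show near-perfect efficiency. Could reverse transcription or PCR have manufactured the fusion? Template switching tends to give varied junctions at stretches of shared sequence, whereas our clones all join one partner precisely at annotated exon boundaries, as splicing would. Nor can uneven amplification during RACE inflate the expression estimate, which comes from a separate qPCR on separately made cDNA. We therefore report RSPO2 expression roughly 250-fold above the median tumour, probably driven by the fusion partner's promoter, and select this xenograft as a strong candidate for the antibody study.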